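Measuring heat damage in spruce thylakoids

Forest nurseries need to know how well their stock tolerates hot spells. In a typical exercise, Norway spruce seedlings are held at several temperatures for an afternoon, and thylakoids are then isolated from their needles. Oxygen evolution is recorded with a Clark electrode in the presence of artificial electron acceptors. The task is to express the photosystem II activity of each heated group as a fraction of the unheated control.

Spruce thylakoids, like those of pine, consume oxygen in the light. Neither artificial acceptors nor dark subtraction removes this uptake. In air-saturated buffer, a weakened but working sample may therefore give a flat or falling trace. The remedy is to begin every run without oxygen.

Fill the calibrated chamber with buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, close it, and bubble with nitrogen to a zero reading. Add thylakoids in darkness. Because this admits oxygen, continue the gas until zero returns, usually within about 10 seconds. Stop the gas, seal without bubbles and illuminate at once for 60 seconds.

Fit an early linear region, since accumulating oxygen feeds uptake again. Multiply the drift-corrected slope (nmol/mL/min) by volume (mL) and by 60, then divide by chlorophyll (µg), giving net µmol O₂ per mg chlorophyll per hour. Divide each rate by the control rate.

Support for purging comes from limited work on Scots pine, so run matched aliquots in air. Lower traces there indicate interference. Spruce thylakoids can also stick to the electrode membrane, in which case membrane-inlet mass spectrometry may be needed.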